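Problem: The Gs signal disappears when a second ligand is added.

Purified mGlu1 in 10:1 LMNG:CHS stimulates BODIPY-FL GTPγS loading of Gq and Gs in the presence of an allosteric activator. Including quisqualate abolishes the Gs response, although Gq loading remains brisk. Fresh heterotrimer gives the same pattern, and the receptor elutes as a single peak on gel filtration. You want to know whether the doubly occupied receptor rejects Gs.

The deciding step is to repeat the assay in lipid. Micelles can suppress one coupling under a single ligand condition, so a clean peak and a working Gq response do not clear the detergent.

1. Divide one preparation, keeping half in detergent and bringing half into 12% bicelles of DMPC:CHAPSO at 2.8:1.
2. In both halves, test Gq and Gs with vehicle, activator, quisqualate and the combination, using saturating concentrations.
3. Begin with 20 nM receptor, 100 nM heterotrimer and 100 nM fluorescent nucleotide for 10 minutes at 15 °C. Stay well below the temperature that destroys half of radioligand binding in 30 minutes.
4. Apply Dunnett's test against vehicle within each environment.
5. Measure IP1 and cAMP in cells expressing full-length receptor and a glutamate transporter, including the ligand combination.

Recovery of Gs in bicelles means that its loss depends on the environment. Continued absence in lipid and cells supports ligand-directed selectivity. Rescue has limited precedent and no proven mechanism, so do not presume it. Until you have checked, name the detergent and state that the loss may reflect the missing bilayer.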